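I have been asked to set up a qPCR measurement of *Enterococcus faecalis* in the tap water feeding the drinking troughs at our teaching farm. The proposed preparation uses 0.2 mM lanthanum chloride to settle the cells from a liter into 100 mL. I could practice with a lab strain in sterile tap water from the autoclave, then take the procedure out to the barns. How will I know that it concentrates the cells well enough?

Sterile practice water won't tell me. Lanthanum may bring down most cells after autoclaving and still leave only a tenth in the bottom tenth of an ordinary tap sample, which is no enrichment.

I'll use the barn water as drawn, spiking four liters with roughly 10⁶ CFU each. Two will get 20 mM sodium bicarbonate before all four get the lanthanum. I'll mix for 20 minutes, wait an hour, take off 900 mL and homogenize what remains. After qPCR on both fractions, I'll weight each concentration by its volume and calculate the proportion in the floc.

Is bicarbonate sure to work? No. It does raise capture of several species spiked into tap water, but some gain much more than others, and *Enterococcus* isn't among those for which the benefit is established. Our supply's alkalinity might matter too.

If lanthanum alone gives over 60%, I'll leave the recipe as it is. If bicarbonate clearly rescues a value around 10%, I'll include it. If both fall short of our detection needs, I'll concentrate the samples another way.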